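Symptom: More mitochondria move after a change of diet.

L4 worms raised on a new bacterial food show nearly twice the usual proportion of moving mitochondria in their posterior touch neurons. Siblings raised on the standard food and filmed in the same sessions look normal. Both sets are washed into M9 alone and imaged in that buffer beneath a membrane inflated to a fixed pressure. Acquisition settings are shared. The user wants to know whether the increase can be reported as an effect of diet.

Likely cause: The diets probably do produce different motility.

An increase of this size can be an artifact when one set of worms is paralyzed with levamisole and the other is not. At 3 mM, the drug can about double the moving fraction while slowing anterograde runs, even inside a membrane device. Here both sets were imaged in M9 alone at the same pressure. There is no drug effect to separate out, and a levamisole control would add nothing.

Action: Continue with the routine analysis.

1. Score the same length of axon for the same duration in every animal, blind to diet.
2. Apply one movement threshold, such as at least 0.6 μm over five frames at three frames per second. As usual, confirm that jitter stays below it and that faint mitochondria are equally visible in both sets.
3. Divide the moving count by the total count for each worm.
4. Compare diets with the worm as the unit of replication.

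If the difference holds statistically, report it as a dietary effect in mechanically restrained larvae.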